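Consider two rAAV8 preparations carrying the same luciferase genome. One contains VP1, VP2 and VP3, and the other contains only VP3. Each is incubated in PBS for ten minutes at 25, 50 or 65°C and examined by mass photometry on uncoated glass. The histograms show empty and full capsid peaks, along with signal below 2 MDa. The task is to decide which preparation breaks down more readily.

Establish how each sample adheres before comparing breakdown. Capsids that bind and leave the glass bring broad low-mass counts with them, even without fragments. The mechanism is inferred, but a capsid-free blank cannot reproduce the effect.

Plot all six signed histograms. Count events in the capsid window and its negative mirror, then calculate U = unbinding/(binding + unbinding). Values approaching 0.5 mean reversible contact, and values near zero mean sticking. Suspect background wherever the spreads within 2 MDa on both sides of zero follow U.

Beyond about 60°C, expect capsids containing VP1 and VP2 to stick, probably through newly exposed N-terminal regions. Their background collapses. VP3-only capsids keep unbinding and therefore look more fragmented, despite melting at about the same temperature. Report fragments only if sedimentation velocity at 230 and 260 nm shows material slower than capsids.

Heat can also release real DNA, so test any genome-sized peak with nuclease. Because full capsids may be lost preferentially, interpreting a rising empty fraction as ejection requires verified empty-free starting material or an internal standard.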